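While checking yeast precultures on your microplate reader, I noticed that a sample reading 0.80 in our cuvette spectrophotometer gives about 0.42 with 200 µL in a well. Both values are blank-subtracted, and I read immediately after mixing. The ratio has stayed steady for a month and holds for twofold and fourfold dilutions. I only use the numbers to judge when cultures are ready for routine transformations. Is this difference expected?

Yes, that is expected. A cuvette has a 1 cm light path, whereas 200 µL in a standard 96-well plate is only about 0.6 cm deep. That alone would bring 0.80 down to roughly 0.48. The remaining difference is reasonable because yeast OD measures scattering, which depends on the instrument's optics and the meniscus.

Your ratio is stable over time and across dilutions, so you already have a good working calibration. Multiply the blank-subtracted plate reading by 1.9 to get the cuvette equivalent. If your transformation protocol calls for OD 0.6 to 1.0, harvest at about 0.32 to 0.53 on the plate reader.

Keep using 200 µL and reading straight after mixing, and recheck the factor if you change the plate type or instrument.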